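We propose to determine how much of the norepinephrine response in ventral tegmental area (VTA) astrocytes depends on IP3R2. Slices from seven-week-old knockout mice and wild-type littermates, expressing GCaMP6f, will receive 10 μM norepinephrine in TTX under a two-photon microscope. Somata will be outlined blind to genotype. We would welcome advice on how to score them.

The proposal removes one member of a receptor family. Where relatives can do some of the same work, a response may shrink without vanishing, and a yes-or-no score will record little change. Knockout VTA astrocytes can still release stored calcium, probably through other IP3 receptors, so counting responders could make IP3R2 look dispensable.

Begin by confirming that your wild-type somata respond. Nearly all can at 10 μM, but labs disagree for unknown reasons, and even 40 μM may do nothing obvious. If yours are quiet, use hippocampal astrocytes as a positive control.

Then score size and shape. On limited evidence, about nine in ten knockout somata may respond, with a sustained rise roughly a third as high as the wild-type oscillations. Please specify maximum ΔF/F0 and area under the curve for the minute after onset, both against a pre-drug baseline.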